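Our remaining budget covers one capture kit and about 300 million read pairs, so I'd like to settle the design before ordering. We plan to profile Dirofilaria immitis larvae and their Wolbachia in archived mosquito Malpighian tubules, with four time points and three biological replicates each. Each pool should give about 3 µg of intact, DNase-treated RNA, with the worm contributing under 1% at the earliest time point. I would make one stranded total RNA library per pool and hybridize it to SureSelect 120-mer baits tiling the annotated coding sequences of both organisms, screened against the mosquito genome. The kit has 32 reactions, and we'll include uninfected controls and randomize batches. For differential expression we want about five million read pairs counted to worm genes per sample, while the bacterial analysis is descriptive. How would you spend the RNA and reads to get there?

Twelve samples sharing 300 million pairs get at most 25 million each, so at least a fifth of the reads must count to worm genes. The earliest time point decides whether that works. The worm's share is under 1% of the RNA, and most of that is ribosomal. If a few percent is message, your coding targets make up roughly 0.03% of a total RNA library, or less. You would need enrichment approaching a thousandfold, and more if the larvae are scarcer.

Capture can achieve that, but I wouldn't stake the only kit on it. Screening the baits against the mosquito genome limits cross-hybridization, yet does not stop abundant ribosomal fragments from carrying over on the beads. Results differ between labs on how much this lowers the countable share of reads captured from total RNA. There is also a less visible risk. A total RNA library accepts limited input and spends most of it on rRNA, so you could reach five million counts by repeatedly sequencing PCR copies of relatively few worm molecules. Early samples would then lose weak transcripts, which could resemble developmental regulation.

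Poly(A) selection before capture removes most of that competition and lets you use micrograms of RNA. The worm's share should then approach its share of the message. At 0.5%, for example, about seventyfold enrichment would bring it to a quarter of the reads. Your RNA is intact, so archiving is no argument against selection, and DNase treatment makes genomic DNA an unlikely source of counts. The real cost is Wolbachia, whose transcripts would mostly be lost. Fortunately, you have enough RNA and reactions to recover them separately.

I would split each pool, using about 2.5 µg for a stranded poly(A) library and the remainder for a stranded total RNA library, and capture them separately. That takes 24 reactions and leaves eight for uninfected controls and repeats. Allocate about 240 million pairs to the poly(A) captures, 50 million to the total RNA captures and 10 million to controls. Use only the poly(A) libraries for worm differential expression at all four time points. I am fairly confident this is your best route to the target, although early bacterial coverage may be thin.

Spend the first few percent of those reads on a shallow run, then rebalance the pool according to each library's worm gene counts.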